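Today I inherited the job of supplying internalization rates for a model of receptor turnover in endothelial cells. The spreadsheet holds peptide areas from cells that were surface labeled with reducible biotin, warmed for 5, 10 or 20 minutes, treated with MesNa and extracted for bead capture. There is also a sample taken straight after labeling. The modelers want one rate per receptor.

Ordinarily I would divide each time point by the starting surface signal and fit a curve, but that treats all label surviving MesNa as internal. Some may still be outside, inflating the early points most. If a receptor has internalized 2% and stripping misses 2%, its apparent uptake roughly doubles.

What I lack is a dish that was labeled, held cold throughout and stripped. In a repeat, that dish will give me the surviving fraction r, while the excess in warmed dishes gives f, both relative to unstripped cells. Then r(1 − f) / [f + r(1 − f)] tells me how much of each point is spurious.

Should that be enough to shift the rates, I will cap the outside biotin after quenching, using 25–50 µg/mL free streptavidin on cold, unbroken cells for half an hour. Thorough washing must precede lysis to protect recovery. Before forming any ratios, I will remove the matching cold control's area from each peptide.

Experience varies between laboratories, and the cap may not work here. I will test that it erases the control's staining without dimming the internal pool.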